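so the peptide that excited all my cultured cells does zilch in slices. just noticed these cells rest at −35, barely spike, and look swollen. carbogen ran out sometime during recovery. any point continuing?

No, not with these slices. Swollen cells resting at −35 mV after the carbogen ran out almost certainly have hypoxic damage, and regassing won't rescue them. Their sodium channels will be largely inactivated, so the negative result tells you nothing about the peptide.

If you have slices from a separately gassed chamber, try those. Otherwise, spend ten minutes at most checking deeper cells, then stop and save your peptide.

For the next prep:

- Start with a cylinder that will last the day and a spare nearby. Bubble the ACSF for at least 20 minutes beforehand, and check for pH 7.3 to 7.4 and about 300 mOsm.
- Recover slices for around 30 minutes at 32 to 34 °C, then at least 30 minutes at room temperature, checking the bubbling whenever you pass.
- Set acceptance criteria before applying anything. For most neurons, that means resting below about −55 mV, overshooting spikes and stable access resistance. If cells still swell with good gassing, check the solutions and dissection time.
- Perfuse at 2 to 3 mL/min, record a five minute baseline, and apply the peptide for five to ten minutes. Hold cells just below threshold so that a small depolarization shows up, and finish with a known excitant to confirm delivery.

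If healthy slices also ignore it, suspect that too little is reaching the cells, since peptides stick to tubing, penetrate slowly and get degraded by tissue peptidases. Try a fresh aliquot at three to ten times the culture concentration, with 0.05 to 0.1% BSA added after gassing because it foams. Puffing it beside the cell is the quickest test, as a response there points to bath delivery, and peptidase inhibitors are then worth trying. If puffing fails while the same aliquot still excites your cultures, check whether that cell type expresses the receptor at that age.

Mark today's recordings as excluded for the gas failure so they don't get counted as nonresponders later.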